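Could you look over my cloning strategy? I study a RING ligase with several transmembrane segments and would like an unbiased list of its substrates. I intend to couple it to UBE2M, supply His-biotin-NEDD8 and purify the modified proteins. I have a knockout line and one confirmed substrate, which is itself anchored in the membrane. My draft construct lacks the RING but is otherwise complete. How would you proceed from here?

Treat your draft as one of three candidates. Preserving the native layout can leave you with plenty of fusion protein and almost no labeling, and your substrate's anchor does not mean the enzyme needs one.

First, fuse UBE2M to the smallest cytosolic domain that could hold a substrate or its ubiquitin chain. Make another version that runs through the next binding region, again without the RING. Include domains annotated merely as binding ubiquitin or an E2. In AMFR, those are CUE and G2BR, and together they suffice.

Next, put each candidate into your knockout line with tagged NEDD8, alongside an unfused ligase control. Confirm expression, then require both increased overall NEDD8 conjugation and modification of your confirmed substrate. Drop anything that fails, even your favorite.

Finally, purify from two passing constructs if possible, using nickel and then streptavidin. Include free UBE2M and a binding-defective fragment as controls, and verify hits with the intact ligase.

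Support for short fragments is limited to one ligase, so trust your pilot if it ranks them differently.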